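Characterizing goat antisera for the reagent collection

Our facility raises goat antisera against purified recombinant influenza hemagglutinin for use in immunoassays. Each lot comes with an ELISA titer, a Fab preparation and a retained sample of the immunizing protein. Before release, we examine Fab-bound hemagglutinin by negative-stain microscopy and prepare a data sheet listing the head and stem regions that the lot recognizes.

The usual practice is to image each lot on its immunogen, which can leave minor antibodies to conserved sites off the sheet. The evidence comes from limited HIV Env work, so check the benefit for hemagglutinin as you go.

1. Add a stable, properly folded hemagglutinin trimer from a related strain the goats never received. Confirm ELISA binding, because a probe without cross-reactivity adds little.
2. Complex every lot's Fabs with each protein in separate tubes. Losing strain-specific binders may let rarer antibodies show.
3. Keep incubation and purification constant and particle counts similar, so lots remain comparable. Record disassembly, since broken trimers are hard to score.
4. List every site seen on either protein before comparing lots. Each probe can miss antibodies, so even this combined list is a minimum.
5. Repeat the immunogen complex when the maps disagree, since sampling alone can change the result.
6. Test important blanks by competition, and enter them as "not detected with these probes," because imaging cannot prove absence.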